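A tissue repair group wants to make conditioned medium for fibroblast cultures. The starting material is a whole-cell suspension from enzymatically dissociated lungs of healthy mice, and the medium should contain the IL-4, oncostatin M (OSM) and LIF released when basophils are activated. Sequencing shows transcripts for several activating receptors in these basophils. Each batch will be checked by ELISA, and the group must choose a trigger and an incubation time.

Trigger the cells with the anti-FcεRIα antibody MAR-1 at 1 µg/mL and harvest at 3 hours. Both choices follow from how an ELISA value arises:

Measured cytokine = spontaneous release + triggered release − uptake and decay.

Triggered release requires an accessible receptor, adequate crosslinking and working downstream signaling. A transcript guarantees none of these. Thus the seemingly suitable anti-CD200R3 antibody Ba13 can contribute nothing detectable at 1 µg/mL in lung digests, despite Cd200r3 expression. Which requirement fails is unknown. MAR-1 can induce all three cytokines from naive lung without priming, IgE loading or enrichment.

The other terms set the timing. Spontaneous release accumulates, while a brief burst can be lost or obscured. At 24 hours, expect higher background and no LIF elevation, although IL-4 and OSM persist.

Finally, isotype wells estimate what would be present without specific triggering:

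Net response = concentration with MAR-1 − concentration with isotype at the same time.

This gives the following procedure.

1. Digest perfused, minced lung for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. Draw it through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse red cells.
3. Dispense one million cells per well into 96-well plates, in 200 µL of serum-containing DMEM.
4. Add MAR-1, isotype or medium alone.
5. Harvest at 3 hours, assay all three cytokines, and accept IL-4 above isotype as evidence of activation.
6. Check other FcεRIα-positive cells by flow cytometry. Call the cytokines basophil-derived only after depletion or purification, because MAR-1 also binds some Fcγ receptors and neutrophils transcribe OSM.

Support for this is narrow, and laboratories disagree, so compare both antibodies in a small batch first. Higher doses, immobilization or priming might rescue Ba13, but each needs piloting against MAR-1.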